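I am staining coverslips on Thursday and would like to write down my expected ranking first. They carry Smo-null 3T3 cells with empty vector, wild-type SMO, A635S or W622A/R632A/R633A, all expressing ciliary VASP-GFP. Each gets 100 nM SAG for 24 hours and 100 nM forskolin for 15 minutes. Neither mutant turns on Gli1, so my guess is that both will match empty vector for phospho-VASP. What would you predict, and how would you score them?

I would put empty vector high, wild type and the triple mutant low, and A635S above wild type, though not necessarily as high as empty vector. Your guess for the triple mutant could miss by about the entire distance between null and rescue, because it can lose transcriptional activity while still suppressing this reporter. The reason is unresolved. A635S supplies a serine that PKA is thought to phosphorylate before letting go, which would explain its weaker suppression.

Not every lab sees the same pattern, so treat Thursday as a test of it.

1. Confirm comparable ciliary SMO in the three expressing lines, and collect matched wells for Gli1.
2. Make sure your forskolin dose gives a midrange signal that H89 blocks.
3. Draw GFP masks on sum projections, subtract each channel's mean in a surrounding ring about ten pixels wide, and compare phospho-VASP/GFP across biological replicates.
4. If the triple mutant stays low, try pertussis toxin at 100 ng/mL for 16 hours, with an SSTR3 control.

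Show the stain and Gli1 side by side, even if they conflict.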